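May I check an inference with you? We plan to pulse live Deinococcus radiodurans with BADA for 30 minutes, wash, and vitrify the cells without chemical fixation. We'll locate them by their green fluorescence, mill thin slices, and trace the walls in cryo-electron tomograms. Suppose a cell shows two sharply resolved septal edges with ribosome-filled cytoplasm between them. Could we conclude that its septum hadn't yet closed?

Shrinkage or tearing during dehydration is the familiar worry with electron microscopy, but your cells stay frozen and hydrated. The other thing to examine is that you're inferring absence from a gap in an image. When visibility depends on a probe, a gap may just be material that didn't incorporate it. BADA, for unexplained reasons, leaves this organism's septa essentially dark, so even fully partitioned sisters can appear undivided in green.

For that to mislead you, the septum's visibility would have to depend on the dye. Yours only guides you to the cells. Tomographic contrast comes from the material itself, and unlabeled wall shows up as well as labeled wall.

So yes, two clear edges with continuous cytoplasm between them mean that the septum was open at freezing. Trace the edges as planned, and report the width of the gap within that slice.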